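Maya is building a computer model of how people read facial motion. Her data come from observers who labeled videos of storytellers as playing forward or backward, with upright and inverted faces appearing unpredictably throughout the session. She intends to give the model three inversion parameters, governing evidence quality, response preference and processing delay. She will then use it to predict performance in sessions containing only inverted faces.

Question 1: Which parameters might fail to carry over to the new sessions?

Answer: Preference and delay might fail. With orientations mixed, observers may associate upright with "forward", and switches may particularly slow inverted trials. Her model would then predict those effects in sessions where orientation never changes. The sensitivity loss behind the evidence parameter should carry over.

Question 2: What data should she fit instead?

Answer: She needs separate upright and inverted blocks, divided by a break, with half the observers receiving each order. Both blocks should contain the same clips, played forward and backward equally often in random order. She should re-estimate all three parameters and check whether block order matters.

Question 3: Can she simply set the two doubtful parameters to zero?

Answer: No. Support for these explanations is thin, and small differences may outlast blocking. She can check by randomly allocating observers to equally long mixed or blocked sessions and testing whether the inversion effects differ. She should also allow an overall "forward" preference, which may remain in either design.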